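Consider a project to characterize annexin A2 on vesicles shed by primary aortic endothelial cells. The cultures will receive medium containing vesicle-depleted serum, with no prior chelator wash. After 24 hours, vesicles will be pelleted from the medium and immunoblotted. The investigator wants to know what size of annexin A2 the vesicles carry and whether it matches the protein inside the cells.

A short form in such a sample can reflect cutting during culture, and a single inhibitor can misrepresent the enzymes involved. On the HUV-EC-C line grown with serum, two activities generate annexin A2 fragments near 33 kDa, one sensitive to plasmin inhibitors and one to chymostatin. The latter may be supplied by the serum or by the cells.

The best treatment depends on the fraction. After EGTA stripping, 24 hours in 2% serum with 30 µM chymostatin and 0.66 µM α2-antiplasmin protects that line's surface protein, yet increases release and one fragment in the medium. Without stripping, chymostatin alone almost clears the medium of fragments. Chymostatin is thus a sensible first candidate here, although vesicles from primary cells need not behave alike.

Begin by blotting vesicles beside lysate with a C-terminal antibody. If a smaller band is present, grow cultures for 24 hours with neither inhibitor, each separately, and both. Blot vesicles, remaining medium and surface eluate, noting band position, sharpness and intensity. Discard treatments that shift release enough to bias the sample, and choose the simplest remaining one that clears the vesicle fraction.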